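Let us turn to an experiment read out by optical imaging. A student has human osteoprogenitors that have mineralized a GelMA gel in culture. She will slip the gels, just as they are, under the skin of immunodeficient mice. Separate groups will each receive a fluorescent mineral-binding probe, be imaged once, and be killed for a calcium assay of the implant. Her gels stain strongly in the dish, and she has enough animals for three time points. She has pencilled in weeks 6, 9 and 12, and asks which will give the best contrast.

A mineral signal reports only the mineral still there on the day you measure, and in these implants that amount can fall. Without an osteoinductive factor, expect something detectable during the first three weeks and little or nothing from about week 5. That holds whether you use X-rays, fluorescence or a calcium assay. All three of her groups could come up empty, and with one look per mouse she would never see the loss happen.

So her first question should be whether BMP-2 goes in at implantation. In her plan it does not. If she took those dates from a paper, she should see whether its implants had BMP-2, and follow the arm that lacked it. Her groups then move to weeks 1, 2 and 3, with every terminal assay done by week 3.

Next, she wants a target she can see from the start. She can supplement the osteogenic medium with supersaturated calcium and phosphate for the first three days of induction, then check the gels by CT before surgery. Remember, that check says nothing about how long they will stay mineralized.

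What if she really needs week 12, or wants trabecular bone and marrow? Then she adds BMP-2 when she implants. If it matters who made the mineral, she must verify that, since host cells can contribute and the supersaturated medium can precipitate it without any cells.

Finally, we have little evidence on the exact timing, and her donor, gel or mineral load could change it. She should follow a few mice by CT at baseline and weekly through week 5, using a hydroxyapatite phantom and an unchanging threshold. Mineralized volume times mean mineral density gives content. Content divided by that implant's baseline gives retention. She places her last group before retention falls substantially, and confirms the mineral by histology.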